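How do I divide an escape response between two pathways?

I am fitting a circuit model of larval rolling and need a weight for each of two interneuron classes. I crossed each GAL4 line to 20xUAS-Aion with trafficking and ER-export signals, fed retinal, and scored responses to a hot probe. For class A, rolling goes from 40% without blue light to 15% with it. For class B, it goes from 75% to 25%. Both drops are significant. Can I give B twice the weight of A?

Best answer: Hold off until you know why A starts at 40%. At 20xUAS, Aion with those signals can impair behavior before activation. If that has happened, part of A's contribution vanished before your measurement began, and your model will underweight it. A significant light effect does not rule this out.

For each cross, compare unlit, retinal-fed larvae with driver-only and effector-only larvae on the same food. If they differ, eliminate stray light, which a slow channel integrates over minutes. Then apply 595 nm light to close Aion and score again.

Should the deficit remain, repeat with 5xUAS, ideally at the same landing site. That is the better starting level for this construct, although the evidence comes from one neuron type, so verify it with both drivers. You want normal rolling beforehand, inhibition comparable to GtACR1 under the same driver, and recovery after closing. Fit your weights to the drops from lines that pass.

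This advice depends on the protein. With KCR1, you would begin with the validated 20xUAS lines and run the same unlit comparison.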